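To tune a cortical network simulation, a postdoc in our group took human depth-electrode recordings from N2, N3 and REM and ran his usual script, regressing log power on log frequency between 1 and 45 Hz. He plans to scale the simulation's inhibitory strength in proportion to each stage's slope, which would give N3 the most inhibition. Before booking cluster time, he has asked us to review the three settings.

These slopes cannot yet justify different inhibitory strengths. An intracranial spectrum typically has a shallow portion followed by a steep one. When the knee between them moves down, as expected in N3, the regression steepens even if the steep portion keeps its exponent. That exponent appears to vary very little among these three stages.

He should fit log10 P(f) = b − log10(k + f^χ), with oscillatory peaks, and compare stages primarily on knee frequency, k^(1/χ), flagging estimates outside 1–45 Hz. BIC should decide whether this beats the k = 0 version, since R² can look excellent for both. Because the evidence for a stable χ is preliminary, he should test it in his recordings against an equivalence margin set in advance.

If the knee falls while χ remains level, the simulation needs to reproduce a knee shift, which does not by itself demonstrate greater inhibition. He should then drop the proportional scaling, fit simulated spectra in the same way, and tune them to each stage's knee frequency.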